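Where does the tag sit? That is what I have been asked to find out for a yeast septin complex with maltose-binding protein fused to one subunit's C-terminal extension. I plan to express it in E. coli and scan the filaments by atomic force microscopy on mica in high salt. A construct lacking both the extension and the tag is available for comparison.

Normally I would call whichever bump disappears the tag, but this comparison removes the tag, the extension and anything they carry all at once. Extension-dependent dots already occur, about 32 nm apart, on one yeast septin complex imaged this way. Carried-over lipid is the leading explanation, and I could easily mistake such a dot for my tag.

I therefore want an untagged construct that keeps its extension, plus a direct chemical test. I will extract the same amount of dotted and bare protein with chloroform and methanol, then run thin-layer chromatography next to a buffer blank and phospholipid and detergent standards. To trust an empty lane, I must also recover a lipid spike no bigger than the bumps' volume and number would account for.

Finding lipid or detergent would establish carry-over, though not that it makes the bumps. Finding neither, with the spike visible, would favour protein, and the untagged construct would then help separate tag from extension. I will leave the bumps unassigned until I have both the plate and that control.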